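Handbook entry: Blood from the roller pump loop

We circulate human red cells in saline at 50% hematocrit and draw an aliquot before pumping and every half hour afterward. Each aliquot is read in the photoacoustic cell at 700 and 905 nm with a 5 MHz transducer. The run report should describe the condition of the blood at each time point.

1. Spin part of the initial aliquot to obtain hematocrit H0. Without this baseline, lysis looks like a low starting hematocrit.
2. Mix unpumped blood with its own clarified lysate to cover 0–30% lysis, because the response needs calibrating for each donor.
3. Hold the geometry fixed and divide peak-to-peak amplitudes by fluence and gain, so instrument changes do not resemble damage.
4. Solve P = εHb·a + εHbO2·b at both wavelengths, using tabulated extinction coefficients. Taking T = a + b separates apparent hemoglobin from oxygenation.
5. Using the initial aliquot's T0, report intact hematocrit as H0·T/T0 and lysis as 1 − T/T0. This is the essential step. Although the loop retains its hemoglobin, T falls roughly in proportion to lysis, so reading it as total hemoglobin would suggest a false loss.
6. Correct lysis with the standards, since high values tend to be overestimated.
7. Confirm with spun hematocrits, a chemical hemoglobin assay and replicates. Validation is limited, and a few percent lysis may disappear into scatter.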